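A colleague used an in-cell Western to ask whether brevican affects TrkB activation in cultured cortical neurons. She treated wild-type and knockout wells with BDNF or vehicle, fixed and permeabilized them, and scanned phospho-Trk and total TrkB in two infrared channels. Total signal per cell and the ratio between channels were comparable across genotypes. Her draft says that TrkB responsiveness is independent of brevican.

The draft claims more than the scan can show. Both antibodies entered the neurons, whereas BDNF initially met only TrkB on the outside. Removing a matrix component can enlarge or reduce that exposed share while leaving the total alone. Her ratio would understate activation per available receptor if the share fell, and overstate it if the share rose.

She should repeat the plate with additional wells that receive neither BDNF nor detergent, since stimulation itself can draw TrkB inward. Staining these with an antibody to the extracellular domain, subtracting background and normalizing to cell number gives surface receptor, S. An antibody to a cytosolic protein should give no signal under those conditions.

For each neuronal preparation, she should express S and the vehicle-subtracted channel ratio, R, as fractions of wild type, then take R/S. If totals differ on repeating, she should multiply by relative total TrkB. The revision should give R, S and the adjusted index, because downstream responses may still follow overall phosphorylation. Evidence for such masking comes from a different receptor, so these wells may also confirm her conclusion.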